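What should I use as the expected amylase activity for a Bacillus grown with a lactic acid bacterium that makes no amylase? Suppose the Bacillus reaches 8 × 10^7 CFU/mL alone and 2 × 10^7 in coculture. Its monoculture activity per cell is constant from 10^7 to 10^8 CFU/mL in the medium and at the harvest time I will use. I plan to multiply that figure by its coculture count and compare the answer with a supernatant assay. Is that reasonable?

Yes, that is the right expectation for your experiment.

Multiplying by cell count goes wrong when a per-cell figure is carried to a density where it no longer applies. This is common for amylase in Bacillus and Paenibacillus consortia, where activity often levels off as counts climb. In those cases, simply adding monoculture rates gives a much better prediction.

Your strain, however, has constant activity per cell over a range that includes both densities, with the same medium and harvest time. That is exactly the condition the multiplication requires. Using the unadjusted monoculture rate would ignore a real loss of producing cells and could make the partner seem to suppress secretion.

Calculate expected activity per mL as activity per CFU multiplied by Bacillus CFU per mL in the coculture. With your numbers, that comes to one quarter of the monoculture activity, and the partner adds no amylase of its own. Count the Bacillus separately in each replicate, scale by that count, and compare your assay with the result as planned.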